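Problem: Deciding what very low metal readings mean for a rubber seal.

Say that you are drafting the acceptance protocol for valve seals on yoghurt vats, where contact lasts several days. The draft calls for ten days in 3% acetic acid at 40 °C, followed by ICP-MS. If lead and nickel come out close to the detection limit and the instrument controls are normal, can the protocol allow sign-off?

Require a matching ten-day test in 50% ethanol before sign-off. Some elastomers shed far more lead or nickel into that liquid, and rubber can breach the nickel limit there while clearly passing in acid. Retain the acid test, since it is harsher for some formulations and usually for zinc and aluminium.

Specify fresh duplicate pieces and rubber-free blanks for each liquid. Investigate and rerun if a blank is high or a pair disagrees. Accept the seal only when every element's larger result is within its limit.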